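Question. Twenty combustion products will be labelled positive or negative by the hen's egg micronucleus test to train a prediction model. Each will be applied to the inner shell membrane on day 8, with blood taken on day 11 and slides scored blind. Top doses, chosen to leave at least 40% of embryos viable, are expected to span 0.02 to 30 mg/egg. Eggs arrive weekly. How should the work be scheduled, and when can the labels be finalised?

Model answer. The highest exposure in this design is decided by what the test organism survives. Whenever death comes at a lower dose than the effect being measured, an active substance can leave survivors that look normal.

Here the compounds most lethal to day-8 embryos may never reach a dose that induces micronuclei. Benzo[a]pyrene, itself a combustion product, is strongly toxic at about 0.03 mg/egg and tests negative on this schedule. Finalising every label after one round could therefore teach the model that real genotoxins are inactive.

The schedule needs a second round for any compound that is strongly toxic below 1 mg/egg without raising micronuclei. That round should use a single application on day 9, when roughly two to ten times as much may be tolerated. This tolerance is unexplained and known from few compounds, so day 8 stays first, and its clear positives can be labelled at once. Daily dosing on days 8 to 10 has shown no detection advantage and is no substitute.

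Reserve two further deliveries. Use one for fresh day-9 range-finding, going beyond ten times the old limit if solubility permits. Use the other for at least three doses up to the new limit, with solvent and positive controls, still sampling on day 11. Leave those compounds unlabelled until these slides are scored.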